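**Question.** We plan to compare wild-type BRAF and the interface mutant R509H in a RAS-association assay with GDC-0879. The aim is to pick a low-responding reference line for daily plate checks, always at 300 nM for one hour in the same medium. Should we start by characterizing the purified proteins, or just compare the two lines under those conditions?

**Best answer.** A mutant that is supposed to lack just one function always makes me pause, because it may lack others that depend on the same structure. R509H does: it binds type I inhibitors such as yours about four- to sevenfold more weakly, though type II binding is spared. Anyone using its poor response to argue that dimers are required must measure their compound's binding first.

That error arises only when you assign the loss to a cause, however, and you're choosing a reference line. It needs to read reproducibly low with one drug at one dose. Fewer dimers, less bound drug or both would serve equally well, and no binding constant could change your choice.

Go straight to the cells. Compare the lines at 300 nM for one hour, and adopt R509H if it reads consistently low.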